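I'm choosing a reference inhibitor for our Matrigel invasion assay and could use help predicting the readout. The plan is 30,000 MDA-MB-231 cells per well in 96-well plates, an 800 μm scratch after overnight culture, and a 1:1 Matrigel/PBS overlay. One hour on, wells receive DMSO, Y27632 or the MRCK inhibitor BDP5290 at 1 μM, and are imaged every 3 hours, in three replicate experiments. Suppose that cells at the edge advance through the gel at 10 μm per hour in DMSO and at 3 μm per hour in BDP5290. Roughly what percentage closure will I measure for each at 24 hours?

A scratch closes from both sides, so the gap shrinks at twice the speed of either edge. That gives 20 μm per hour in DMSO and 6 μm per hour in BDP5290.

The hour before dosing gives the inhibitor wells a small head start, but even at the full control speed the cells would cover only 20 μm, or 2.5% of the gap. That is minor beside the difference you expect, and taking your baseline image at dosing largely removes it. Any contribution from cell division is already included in the edge speeds you have supposed.

Over 24 hours, the DMSO fronts each advance 240 μm, closing 480 of the 800 μm, or **about 60%**. The BDP5290 fronts each advance 72 μm, closing 144 μm, or **about 18%**. The remaining gaps will be roughly 320 and 655 μm.

This amounts to 70% inhibition. Because the control wound would not close until about 40 hours, your 24-hour reading captures the full difference, and BDP5290 would make a clear reference inhibitor.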